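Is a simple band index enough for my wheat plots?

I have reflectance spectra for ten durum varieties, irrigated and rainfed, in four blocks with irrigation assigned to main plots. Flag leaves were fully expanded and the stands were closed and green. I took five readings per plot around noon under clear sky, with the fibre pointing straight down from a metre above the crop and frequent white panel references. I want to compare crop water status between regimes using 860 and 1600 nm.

Yes, calculate the usual index and analyse it as a split-plot experiment.

The extra precaution you may see recommended for wheat applies to leaf clips. There, the operator presents one face of a blade to the sensor, and the underside tends to read wetter on this index, so inconsistent clipping creates false differences. Your fibre viewed the standing crop from a fixed position overhead. Nobody selected a face, and the way the leaves are displayed is part of the canopy you set out to measure. You have no need to flip leaves or apply a correction.

1. Inspect the spectra and white references. Remove scans with saturation, operator shadow or an obvious change in illumination, using the same rules for every plot.
2. Leave out the noisy regions near 1400 and 1900 nm, where atmospheric water vapour removes most of the sunlight. Both of your bands lie outside them.
3. Extract reflectance at 860 and 1600 nm, averaging over the same narrow window, such as 10 nm, for every scan.
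4. Compute (R860 − R1600)/(R860 + R1600). Higher values generally mean more water in the foliage under view.
5. Average the five values within each plot, because they are subsamples and should not count as independent replicates.
6. Fit regime, variety and their interaction as fixed effects, with block and main plot within block as random effects. This tests irrigation against the right error term.
7. Check the residuals, then report the irrigated-minus-rainfed difference and its confidence interval. Give differences by variety if the interaction matters.

Describe the result as a difference in canopy water status, since the signal depends on both the amount of foliage and the water in each leaf. That is a suitable quantity for the crop-level question you are asking.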